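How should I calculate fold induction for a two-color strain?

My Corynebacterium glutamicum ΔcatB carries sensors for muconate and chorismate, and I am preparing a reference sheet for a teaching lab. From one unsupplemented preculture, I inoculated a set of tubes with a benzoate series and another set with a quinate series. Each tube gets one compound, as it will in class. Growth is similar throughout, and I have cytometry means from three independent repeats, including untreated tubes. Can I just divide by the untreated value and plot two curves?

Yes, that is the right analysis for this design.

Extra work becomes necessary when the same cells receive two precursors together. One substrate can then alter the response to the other, even if it cannot become the ligand and gives no signal by itself. Quinate can strengthen the benzoate-driven muconate signal in this way, through a route that requires QsuB. However, your tubes each receive a single precursor, and the students' tubes will too. There is no co-feeding interaction to correct, so you need neither mixture controls nor another deletion.

For each repeat, calculate fold induction as F_dose/F_untreated in the appropriate channel. Use the same gates and detector settings throughout, and state whether you subtracted autofluorescence. Plot the average against precursor concentration, showing the variation among repeats, and fit a dose-response curve if your points cover enough of its range.

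You have already measured the final two-sensor strain and checked its growth, so these curves describe the conditions the class will use. Put the strain, medium and sampling time on the sheet and go ahead.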